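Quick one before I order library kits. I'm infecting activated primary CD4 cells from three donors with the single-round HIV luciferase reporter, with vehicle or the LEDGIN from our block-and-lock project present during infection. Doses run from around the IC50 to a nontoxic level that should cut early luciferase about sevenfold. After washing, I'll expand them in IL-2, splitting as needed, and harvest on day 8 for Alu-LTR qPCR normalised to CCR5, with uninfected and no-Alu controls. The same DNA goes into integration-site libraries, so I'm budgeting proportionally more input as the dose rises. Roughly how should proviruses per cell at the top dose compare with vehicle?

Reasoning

The tempting answer is one seventh of vehicle, but that assumes early luciferase counts proviruses and that those proviruses persist equally until day 8. LEDGINs do inhibit integration, so I expect fewer at the outset. However, they also redirect the remaining integrations towards less active chromatin. A silent provirus gives no light yet still counts in your DNA, so some of the sevenfold drop probably reflects lower expression.

Then there is the expansion. Single-round virus cannot replace lost infected cells, and activated CD4 cells expressing HIV proteins strongly tend to die or be outgrown. How much depends on which viral genes your reporter retains, especially vpr. Vehicle cultures should lose proportionally more of their proviruses, while the quieter ones in treated cultures are carried along. That would narrow the gap further, and normalising to CCR5 would not correct it. Showing that the drug is nontoxic doesn't address it either.

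Could the assay distort the comparison? Unintegrated DNA should be well diluted by day 8, and your no-Alu control covers its background. Retargeting away from Alu-rich regions could make treated proviruses harder to detect, which would exaggerate the reduction, but I expect that to be smaller than the two biological effects together.

My expectation is therefore that the top dose will be considerably less than sevenfold below vehicle, perhaps around twofold lower and possibly indistinguishable from it. I'm fairly confident about the narrowing and much less so about its size. A flat day 8 dose response would not mean the drug had failed.

I wouldn't budget input in proportion to dose or luciferase. Harvest ample DNA from every arm and set library input from each sample's measured day 8 copy number before fixing the kit quantity. Also freeze an aliquot at about 48 to 72 hours, so you can distinguish reduced integration from later loss of infected cells.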